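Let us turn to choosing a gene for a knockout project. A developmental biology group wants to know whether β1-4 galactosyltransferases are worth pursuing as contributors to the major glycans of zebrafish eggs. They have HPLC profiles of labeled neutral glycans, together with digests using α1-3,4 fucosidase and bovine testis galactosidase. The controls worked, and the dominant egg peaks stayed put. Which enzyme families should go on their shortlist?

Your first instinct is probably to cross off the β1-4 galactosyltransferases. But those peaks may be rich in their products. Zebrafish egg antennae can terminate in Galβ1-4Gal, which withstands the bovine enzyme and protects the nearby fucose from fucosidase. Ordinary controls never test that bond. So, before discarding any gene, look for excess hexoses by mass spectrometry, and determine their linkage with a β1-4-specific galactosidase verified on Galβ1-4Gal, or by methylation analysis and NMR. Until you have that answer, the peaks are unresolved and those transferases stay on the shortlist.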